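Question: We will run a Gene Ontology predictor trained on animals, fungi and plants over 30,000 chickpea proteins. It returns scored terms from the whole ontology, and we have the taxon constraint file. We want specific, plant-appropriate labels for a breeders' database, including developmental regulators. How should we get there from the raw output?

Best answer: You need a rule for rejecting candidates, and a rigid one will lose whichever true cases look least conventional. Screens for nucleotide-binding proteins can leave real binders under the cutoff, probably through background binding, and following up only hits never retrieves them.

Used to remove every term beneath or regulating a forbidden one, your constraint file would do likewise. Some valid plant terms descend from or regulate supposedly non-plant ones, including regulation of vasculature development, so breeders would see too few regulators.

Work upward from experimental annotations across green plants, adding plant-only terms and all ancestors. Let the constraints flag conflicts for individual review. Then translate each outside prediction into its most specific allowed ancestors. Sarcomerogenesis, for example, yields actomyosin structure organization among others. Store the original, and mark the replacements as hypotheses.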